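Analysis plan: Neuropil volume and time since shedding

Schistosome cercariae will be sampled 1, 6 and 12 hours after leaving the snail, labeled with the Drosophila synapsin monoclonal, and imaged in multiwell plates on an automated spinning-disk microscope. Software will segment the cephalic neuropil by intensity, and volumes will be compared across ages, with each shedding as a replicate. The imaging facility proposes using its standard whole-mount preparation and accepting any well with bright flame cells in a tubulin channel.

Valid volumes require preserved neural epitopes, so no sample will receive Proteinase K. All will undergo fixation in 4% formaldehyde for 2 hours, rinsing, and permeabilization with 1% SDS in PBS for 20 minutes. Protease weakens synapsin labeling, which the software could misread as a smaller neuropil.

Flame cells will not determine acceptance, because they stay bright after digestion that often eliminates neural tubulin signal. Each plate must instead show neuropil and nerve cords in a reference well. Accidentally digested samples will be replaced, since the loss is unquantified and no correction factor is available.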